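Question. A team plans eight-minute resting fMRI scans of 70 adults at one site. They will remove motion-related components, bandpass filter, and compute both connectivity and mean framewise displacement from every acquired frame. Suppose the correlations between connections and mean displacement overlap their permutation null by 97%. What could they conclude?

Model answer. A quality score is being used to approve cleaned data. Such a score can flatter if cleaning first discards the worst observations. After scrubbing, for example, mean displacement can look ordinary in people who lost many frames, so connectivity must also be tested against frames scrubbed and proportion retained.

Here, however, every frame is analysed. The largest movements enter the average, and everyone retains the whole scan, leaving no data loss to test.

The usual reading stands. Overlap exceeds the conventional 95% criterion, indicating little widespread linear association between connectivity and mean motion, though it does not clear each individual connection. The team should report the overlap and proceed with the planned analysis.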